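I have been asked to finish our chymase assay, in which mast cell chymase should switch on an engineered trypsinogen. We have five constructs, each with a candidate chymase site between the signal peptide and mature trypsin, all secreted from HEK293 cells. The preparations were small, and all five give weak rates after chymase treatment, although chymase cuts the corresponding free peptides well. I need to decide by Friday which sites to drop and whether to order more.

Data like these arise when someone swaps the native propeptide for a new site, which changes two things at once. Trypsinogen's acidic, enterokinase-cleavable segment also influences how much activatable enzyme the cells deliver. Without it, expression can fall and activated trypsin can be several times less active. Loading equal protein mass does not ensure equal activatable zymogen. Since yield and activity are both low, I suspect our scaffold, and more sites in that scaffold would inherit the problem.

I will drop nothing until I have done the following.

1. I will rebuild each construct as signal peptide, entire native propeptide, chymase site, and mature trypsin. The cut must expose the exact mature N-terminus, so the propeptide will leave with everything else upstream. The purification tag goes at the C-terminus.
2. I will express old and new versions side by side, recording yield and activity per milligram separately. This is the comparison that tells me whether a site deserves rejection.
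3. I will choose the incubation time from a time course with and without chymase, since a plateau can take a few hours or a day.
4. I will fit substrate curves and divide activated Vmax by untreated Vmax to get each signal window, checking that Km changes little.
5. I will confirm propeptide loss by immunoblot and locate the cut by N-terminal sequencing.
6. I will challenge the constructs with other proteases our samples may contain. Enterokinase can still activate this design despite the inserted residues, so samples containing it are unsuitable. I should also check whether serum inhibitors block activation.

Support for this layout is limited to two enzymes, one prostate-specific antigen site, and one mammalian host. Better folding and better site presentation are only possible explanations. My paired preparations will show whether the benefit extends to chymase.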